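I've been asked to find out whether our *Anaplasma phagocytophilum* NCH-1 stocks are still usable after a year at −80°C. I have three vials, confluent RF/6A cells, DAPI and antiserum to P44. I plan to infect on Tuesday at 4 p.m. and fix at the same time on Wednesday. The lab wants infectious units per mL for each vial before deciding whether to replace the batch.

My fixation falls at 24 h, and these vacuoles start releasing bacteria at about 18 h. If I simply leave the plate alone, many first-round vacuoles will be gone, with small second-round ones scattered nearby. The count would be severalfold low, and I could blame the freezer for a loss that occurred in my own assay. So the essential appointment is Wednesday at 8 a.m., when I will add chloramphenicol to keep the vacuoles full and prevent reinfection.

I can't substitute qPCR, since genome numbers can hold steady while infectivity falls. Here is my schedule.

1. Just before 4 p.m. on Tuesday, I will thaw the vials and sonicate briefly. I must plate at once, because an hour in 37°C medium costs free bacteria about half their infectivity.
2. I will load duplicate twofold series from each vial onto a 96-well plate of cells, at 100 µL a well.
3. The plate gets 3 min at 1,000 × g, followed by 1 h at 37°C under 5% CO₂.
4. After two washes in warm Hanks solution, I will feed with antibiotic-free medium.
5. **At 8 a.m. on Wednesday, the 16 h mark, I will add chloramphenicol to 105 µM (34 µg/mL).** It stays on for the remaining eight hours.
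6. At 4 p.m., I will fix with ice-cold methanol for 10 min and apply both stains.
7. I will average the double-stained vacuoles in four 40× fields per dilution, using only wells below 50 per field and dilutions that give successive halvings.

The vacuoles don't merge, so I can score each as one unit. My titer in units/mL is the field average × (well area ÷ field area) × fold dilution ÷ 0.1 mL. Those three titers are what I'll give the lab for its decision on the batch.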